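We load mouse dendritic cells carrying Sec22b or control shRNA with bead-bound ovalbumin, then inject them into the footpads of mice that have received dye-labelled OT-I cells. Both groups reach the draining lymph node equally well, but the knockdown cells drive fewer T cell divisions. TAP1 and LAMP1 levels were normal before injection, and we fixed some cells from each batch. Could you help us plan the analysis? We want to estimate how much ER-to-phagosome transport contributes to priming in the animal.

Start with the fixed cells, because what you injected may have had two defects. Sec22b hairpins can strip dendritic cells of most endosomes containing insulin-regulated aminopeptidase (IRAP) and syntaxin 6 without disturbing TAP1 or LAMP1. IRAP deficiency by itself accelerates phagosome maturation and reduces cross-presentation, and T cell divisions cannot distinguish that from failed ER transport.

Stain every batch for both proteins plus Sec22b. Acquire matched, unsaturated confocal stacks at least ten planes deep, and relate each cell's IRAP and syntaxin 6 to the Sec22b it retains. Use GM130 to assess Golgi and peripheral syntaxin 6 separately.

Normal levels would make this explanation improbable. If both decline with Sec22b, pulse fresh cells with beads for 20 minutes, chase for zero or 40 minutes, and measure phagosomal Rab7, LAMP1 and ovalbumin, with calnexin to report ER transport. Hold off on assigning the priming deficit to the ER.

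Only one hairpin supports this concern, and a causal link to poor priming is unestablished. Before using more mice, see whether resistant Sec22b restores endosomes and presentation in culture.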